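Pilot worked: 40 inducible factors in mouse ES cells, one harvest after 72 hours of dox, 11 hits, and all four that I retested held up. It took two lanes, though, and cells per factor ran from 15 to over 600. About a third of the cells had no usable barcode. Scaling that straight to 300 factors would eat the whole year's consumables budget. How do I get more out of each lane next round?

I'd fix barcode recovery and pool balance first, try an earlier harvest, then load more heavily. Together, those could plausibly fit 300 factors into three or four lanes instead of fifteen.

1. Recover the missing barcodes. If you haven't already, amplify them from the leftover pilot cDNA by targeted PCR and sequence that library separately. If unassigned cells gain barcodes, detection was the problem. If they stay blank, they probably lack or have silenced the construct, so tighten selection and sort for the induced reporter, if you have one. Getting from 67% to 90% gives you a third more usable cells.

2. Even out the pool. Sequence barcodes from the plasmid mix and from cells before and after dox. Skew present before induction can be corrected by remixing, or by adding a top-up pool of the rare constructs. Factors that drop only on dox may be your strongest. In serum/LIF, potent factors can change expression within a day, after which their cells divide more slowly and die more often, so harvesting at about 24 hours should keep more of them. If you stay at 72 hours, overrepresent them. Keep at least 500 to 1,000 independent integrants per factor, and minimise passaging.

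3. Find out how many cells you need. Downsample your well-covered hits to 25, 50 and 100 cells and see which survive. I'd provisionally budget 100 per factor, plus 5 to 10% neutral controls, or about 33,000 usable cells.

4. Load more cells. On standard 10x 3' v3 chemistry, recovering 20,000 gives roughly 16% doublets, and with one construct per cell, most reveal themselves by carrying two barcodes. Expect around 14,000 usable cells per lane. If cells carry several constructs, use hashing to identify doublets, which also lets two biological replicates share each lane.

5. Sequence lightly at first. Start at 10,000 to 15,000 reads per cell, checking by downsampling the pilot, and top up if needed.

The best timing depends on your medium and induction speed, so check your four validated hits and a couple of the rarest factors by qPCR and cell counts at 12, 24, 48 and 72 hours. If they respond clearly by 24 hours, make that the main harvest, adding 72 hours for slower factors only if the budget allows. Include the validated hits in the pool, and run one lane before committing the rest. If it's still too expensive, sort for loss of a pluripotency marker at about 72 hours and sequence bulk barcodes, then profile the best 50 to 80 factors, including any that drop out on dox. That is much cheaper, but misses factors that change expression without triggering differentiation.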